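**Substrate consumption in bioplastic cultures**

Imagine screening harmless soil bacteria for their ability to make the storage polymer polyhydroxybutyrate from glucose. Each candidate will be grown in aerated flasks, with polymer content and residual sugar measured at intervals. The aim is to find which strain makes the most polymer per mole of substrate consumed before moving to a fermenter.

Before calculating yields, test each candidate's medium for glucose, gluconate and 2-ketogluconate at inoculation, halfway through glucose depletion and shortly before the glucose runs out. Treat different colony variants as separate candidates.

The reason is that sugar can disappear from an assay while its carbon remains in the broth. When *Burkholderia pseudomallei* is shaken in citrate-supplemented RPMI, about a third to nine-tenths of its glucose appears temporarily as gluconate, even in a strain with no annotated glucose dehydrogenase. Those proportions cannot be assumed for other species or media, which is why the three samples are needed. Where accumulation occurs, glucose loss inflates consumption and depresses the apparent yield.

Should 2-ketogluconate turn up, counting it with the leftover substrate is a sensible first attempt, although one of uncertain accuracy. Where neither acid is appreciable, divide polymer formed by glucose lost. Where gluconate explains a meaningful part of the loss, measure both compounds throughout the run and divide polymer formed by the decrease in their combined moles.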